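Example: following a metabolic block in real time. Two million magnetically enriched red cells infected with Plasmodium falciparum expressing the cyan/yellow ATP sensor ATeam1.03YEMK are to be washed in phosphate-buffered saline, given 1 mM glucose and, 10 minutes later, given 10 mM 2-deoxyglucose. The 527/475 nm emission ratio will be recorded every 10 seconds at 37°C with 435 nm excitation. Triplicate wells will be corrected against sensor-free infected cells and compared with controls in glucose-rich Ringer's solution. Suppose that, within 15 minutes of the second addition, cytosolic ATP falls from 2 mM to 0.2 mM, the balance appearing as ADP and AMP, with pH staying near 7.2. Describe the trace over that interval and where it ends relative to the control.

The lost ATP reappears as roughly 1.8 mM ADP and AMP, which would prop up the signal if either could substitute for ATP at the sensor. However, ATeam's binding domain, the epsilon subunit of a bacterial ATP synthase, is highly selective for ATP, and these concentrations neither close it nor compete appreciably. With pH near 7.2 and temperature constant, the ratio follows ATP.

At 37°C this variant is half-saturated at roughly 1.2 mM, with a Hill coefficient near two. The fall from 2 mM to 0.2 mM therefore takes it from roughly three-quarters occupied to only a few percent. As the sensor opens, energy transfer weakens, so 527 nm emission falls and 475 nm emission rises. The response takes seconds, fast enough to track the depletion.

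The ratio thus declines after 2-deoxyglucose is added, changing most per unit of ATP around 1 mM, and flattens as the sensor empties. By 15 minutes it lies near its ATP-free minimum, well below the steady, high ratio of the glucose-rich control.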